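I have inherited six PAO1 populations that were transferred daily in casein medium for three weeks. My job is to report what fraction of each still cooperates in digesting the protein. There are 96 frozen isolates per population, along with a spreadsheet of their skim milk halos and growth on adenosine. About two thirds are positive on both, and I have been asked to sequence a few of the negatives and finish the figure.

First I must test every isolate, especially the positives, for growth on N-acetyl-L-glutamate (NAG) as its only nitrogen source. Halos mostly show LasB, but living on casein also takes the secreted aminopeptidase PaAP, which needs RpoS. An rpoS mutant passes both spreadsheet tests while using its neighbors' enzyme, so I could be miscounting up to a quarter of a population.

I will patch fresh colonies onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG, beside wild-type, lasR and rpoS controls. After 24 hours at 37°C, marginal growth counts as negative.

Only triple positives stay provisional cooperators. My cheater total combines halo formers that fail NAG with isolates that fail both milk and adenosine. Those failing only adenosine are intermediates, and other patterns get retested.

This proxy has thin support and can miss partial mutants, so I will check representatives of every class by sequencing rpoS, lasR and psdR and growing them on casein. A real cheater should struggle alone but gain from a 1:99 start against a psdR-matched cooperator.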